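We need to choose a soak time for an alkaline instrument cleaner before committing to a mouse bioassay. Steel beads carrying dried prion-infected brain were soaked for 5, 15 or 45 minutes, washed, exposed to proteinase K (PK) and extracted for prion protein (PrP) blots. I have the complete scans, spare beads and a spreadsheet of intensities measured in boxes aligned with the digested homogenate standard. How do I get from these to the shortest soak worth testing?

Go back to the scans before using the spreadsheet. Your boxes follow the trimmed core at about 19–30 kDa, but PrP digested on steel can persist as fainter bands at the original 25–35 kDa. Cutting off that upper signal, or dismissing it as undigested protein, could make an inadequate soak look successful.

1. Check that you have beads coated with uninfected brain, dried and washed identically. You also need both free homogenates, and infected beads treated with water or sodium hydroxide. Each should appear with and without PK.
2. If anything is missing, rerun the series together. Start with 25 µg/mL PK, shaking for 30 minutes at 37°C. Add reducing sample buffer without removing the digest, heat at 95°C for 10 minutes and load equal bead equivalents of the infectious supernatant. Detect with a core antibody.
3. Confirm that both bead types carry readily visible PrP before cleaning and digestion, and that PK empties the uninfected bead lane. This excludes protection of normal PrP by the steel. Titrate PK if that lane retains signal.
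4. Confirm that PK eliminates PrP from uninfected homogenate and lowers the infected homogenate bands by 6–8 kDa.
5. Rescore every soak across both size regions. Count surviving bands as residual contamination even when they line up with undigested PrP. Compare them with the water and sodium hydroxide lanes, without requiring a fixed ratio of digested to undigested signal.
6. Take soaks that leave neither kind of band into a real-time quaking-induced conversion assay. Use the highest bead load that keeps uninfected controls negative. About 750 µg per well is a reasonable start for beads under 20 µm.

Advance the shortest soak that is negative in both assays, since only the bioassay can establish lost infectivity. Unshifted survival rests on limited qualitative evidence, and your water-treated beads will reveal whether it applies to your strain and conditions.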